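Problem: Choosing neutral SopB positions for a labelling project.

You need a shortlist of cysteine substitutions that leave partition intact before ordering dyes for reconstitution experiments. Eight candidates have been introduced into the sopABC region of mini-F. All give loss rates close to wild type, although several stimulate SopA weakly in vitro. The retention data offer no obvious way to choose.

Retest before shortlisting, because expression beside sopC can make damaged proteins look neutral, even from a constitutive promoter. Provide each sopAB operon on a separate, compatible low-copy plasmid. Pair it with a sopC plasmid stripped of partition genes and killing systems, and set expression so that wild type stabilizes it fully. Selecting only for the supplier, measure the retaining fraction F across n generations and compute L = 1 − (Fₙ/F₀)^(1/n). Include empty vector as the ceiling. Favour substitutions resembling wild type in both arrangements, treating the new rates as a sensitized ranking.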